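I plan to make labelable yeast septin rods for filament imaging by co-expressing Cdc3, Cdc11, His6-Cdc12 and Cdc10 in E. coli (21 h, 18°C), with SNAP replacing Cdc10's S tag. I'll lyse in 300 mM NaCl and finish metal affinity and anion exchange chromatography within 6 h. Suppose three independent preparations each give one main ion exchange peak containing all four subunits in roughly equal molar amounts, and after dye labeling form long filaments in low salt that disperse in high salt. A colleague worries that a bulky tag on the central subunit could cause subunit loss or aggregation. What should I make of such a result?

You should conclude that you have intact, labelable septin rods that polymerize properly and are suitable for filament imaging. That result would answer your colleague's concern.

The concern is reasonable beforehand, because SNAP adds about 20 kDa to Cdc10, and two Cdc10 molecules form the middle of the Cdc11–Cdc12–Cdc3–Cdc10–Cdc10–Cdc3–Cdc12–Cdc11 octamer. If the tag seriously disrupted those contacts, however, your purification would reveal it. The His6 handle is on Cdc12, so Cdc10 comes along only by assembling into the complex through Cdc3. Poor incorporation would leave it underrepresented, and substantial dissociation would tend to give extra ion exchange peaks with different compositions. One main peak with roughly equimolar subunits, obtained three times, is what you expect from complete rods.

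The salt response addresses aggregation. Misfolded protein generally forms irregular clumps that persist when the salt is raised. Long filaments that form in low salt and disperse in high salt are characteristic of normal septin assembly. They also require both the central Cdc10–Cdc10 contact and the end-to-end Cdc11–Cdc11 contact to work repeatedly along each filament. Because you see this after labeling, the test covers the attached dye as well as the tag.

Go ahead with the construct, keeping the rods in about 300 mM NaCl and lowering the salt when you want filaments.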